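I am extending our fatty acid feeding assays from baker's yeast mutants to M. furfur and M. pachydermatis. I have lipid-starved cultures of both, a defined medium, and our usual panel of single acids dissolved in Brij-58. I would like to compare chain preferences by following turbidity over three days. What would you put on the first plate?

Your Brij-58 stocks are what catch my attention. They feed baker's yeast mutants, but expect no growth from starved Malassezia, even on 1 mM oleate or palmitate. Older reports of slight growth may reflect lipid carry-over.

Remake the panel at 10 mM in 10% Tergitol NP-40, warm, filter, and use it at one tenth strength. Oleate and palmitate should then give good growth, with none in carrier-only wells. Because only one strain of each species underpins this advice, put both carriers, with and without palmitate, on that first plate.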